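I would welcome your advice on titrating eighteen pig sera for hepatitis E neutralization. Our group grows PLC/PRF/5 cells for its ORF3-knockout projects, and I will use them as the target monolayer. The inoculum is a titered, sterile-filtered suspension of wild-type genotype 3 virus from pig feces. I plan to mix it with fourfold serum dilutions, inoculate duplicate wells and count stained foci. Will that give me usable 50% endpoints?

Yes, your plan is suitable. The case that causes trouble is virus harvested from PLC/PRF/5 supernatant. Those particles carry a quasi-envelope even when ORF3 is knocked out, and the membrane keeps anti-capsid antibodies from their targets. Such stocks need deoxycholate treatment before a neutralizing serum will read as positive.

Your inoculum comes from feces, where hepatitis E virus is shed without that membrane. Its capsid is already exposed when it meets the serum. The PLC/PRF/5 cells serve only to reveal how much infectivity survives that meeting, so there is no reason to add a detergent step.

Dilute the filtrate to your usual infectious dose and mix equal volumes with each serum dilution. Include your normal positive serum, negative serum and uninfected wells. Preincubate, inoculate and stain on your standard schedule, then average the duplicates and express each count as a percentage of the negative-serum count. Use the fecal stock as it is, and report for each pig the highest dilution that reduces foci by at least half.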